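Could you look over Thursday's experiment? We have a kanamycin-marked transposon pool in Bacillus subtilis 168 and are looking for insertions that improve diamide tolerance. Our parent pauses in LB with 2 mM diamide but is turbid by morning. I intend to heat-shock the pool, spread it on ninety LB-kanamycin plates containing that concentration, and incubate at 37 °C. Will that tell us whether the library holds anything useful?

You would probably see ninety blank plates and wrongly conclude that the library has no tolerant mutants. Your flask likely recovers because its cells collectively consume the diamide. A lone cell on agar keeps receiving more from its surroundings, so a far smaller dose can stop it.

Use Thursday for a pilot instead. Pour fresh LB-kanamycin plates with 0, 50, 100, 200, 300 and 400 µM diamide, and apply exactly the heat shock and inoculum you intend to screen with. At 40 hours, choose the concentration that leaves discrete colonies without satellites.

I would expect something near 200 µM, though your strain may differ. There is little margin, since half the right dose can admit poorly tolerant satellites and double can leave nothing. If only the zero plate grows, go lower. Waiting longer invites spontaneous mutants.

Then pour the full batch, and pick at 16, 24 and 40 hours onto kanamycin alone. Save 2 mM for retesting every pick against the parent in broth, because most will prove ordinary.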